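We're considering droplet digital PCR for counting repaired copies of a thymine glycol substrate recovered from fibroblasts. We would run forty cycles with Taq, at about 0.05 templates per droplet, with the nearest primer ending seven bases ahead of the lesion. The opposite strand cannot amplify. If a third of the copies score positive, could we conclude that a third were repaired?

Shared droplets are the familiar concern, but at your loading they will be rare.

What troubles me is taking a yes-or-no reading from a process that may only be slowed. Given time, a delayed reaction reaches the same finish as a prompt one. In real-time PCR, thymine glycol costs a primer like yours only about four cycles. I therefore suspect that many unrepaired copies would light their droplets by cycle forty, inflating your estimate. Run untreated damaged substrate to find out.

For a firmer measurement, use qPCR with a primer that spans the lesion, placing an A opposite it and just one more nucleotide after that. This outperforms ending before or opposite the damage, giving around five to six cycles, perhaps because the tip pairs badly. Use only non-proofreading Taq, since proofreading reduces the separation to about a cycle, and confirm the position by comparing ends from −1 to +2. Even this gives a delay, so carry it into droplets only if known mixtures read correctly there.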